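## A rescuant may not match its mutant

A herpesvirus mutant and its supplied rescuant (the repaired mutant) can carry the right alleles at the target yet differ by about a dozen protein-altering mutations elsewhere. Donated stocks can even contain segments of a related virus or a deletion many times the stated size. Checking only the target misses background differences, and replicates simply repeat any effects they have. Sequence the whole genomes of your working stocks before attributing a phenotype to the engineered change.

Passage adds mutations and plaque purification fixes existing variants, so gradual divergence is one possible reason for a mismatch. A stock mix-up is another. Sequencing exposes the differences either way.

## Compare the stocks

Unless your working stocks have already been compared genome-wide, align their reads to one reference, confirm the edit's boundaries, and list unshared substitutions, indels, large deletions and foreign sequence. Record each variant's coding effect and frequency (supporting reads divided by total reads at that site), noting unresolved regions such as tandem repeats.

## Interpret the differences

Intermediate frequencies suggest a mixed stock. A matched pair shares essentially all near-fixed variants outside the edit. Shared variants cannot alone explain a difference in phenotype, whereas unshared ones might. Mismatched viruses can still grow alike, so a mismatch weakens an attribution without refuting it.

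For a mismatched pair, a workable approach is to test whether independent, sequenced mutants share the phenotype while several viruses with the locus intact lack it. Making a fresh pair from one cloned genome is also workable, and a sequenced, matching parent can replace the rescuant. Neither approach is established as better.

Expect a couple of unintended protein-altering differences even in a fresh pair, against roughly ten to thirty in mismatched donated pairs. This is not a like-for-like comparison, because the laboratory, edit, passage history and type of control could also account for the gap.

## How far this holds

These mismatches occur in herpes simplex virus 1 strain 17syn+ derivatives from a single source, which does not tell you how common they are. The logic extends to other strains and viruses, although the numbers may not, so check before relying on those pairs. A rescuant remains a sound control when its background matches.

## What to do by default

Minimise passage and sequence the mutant and control you actually assay, even when freshly made. Until then, report the phenotype and state that background mutations have not been excluded. Attribute it to the edit once the genomes otherwise match or independent mutants confirm it.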